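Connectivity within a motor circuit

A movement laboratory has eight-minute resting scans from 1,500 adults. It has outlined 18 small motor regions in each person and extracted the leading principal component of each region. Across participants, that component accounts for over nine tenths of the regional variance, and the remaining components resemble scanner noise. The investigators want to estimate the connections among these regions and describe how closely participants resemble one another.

The standard approach represents each node by one time course and calculates partial correlations, and its weakness is that a node may contain several distinct signals. In broad resting networks, the leading component often explains half the variance or less. Merging the signals can then generate edges that vary spuriously between people. Large cohorts with that problem benefit from stochastic PROFUMO at 100–150 modes, provided the added subcomponent modes survive.

In this motor circuit, however, the leading component carries nearly all the variance and leaves only noise. One time course is an adequate summary, and the standard analysis should proceed with the 18 regions.

For each adult, orient the components to correlate positively with their regional means, and form their correlation matrix. Add 0.01 to the diagonal as a starting regularisation, and invert the result to obtain P. The partial correlation between regions i and j is −P_ij / sqrt(P_ii × P_jj). Transform the 153 unique edges with atanh. Average them across adults to describe the circuit, and correlate the edge vectors between adults to measure resemblance.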